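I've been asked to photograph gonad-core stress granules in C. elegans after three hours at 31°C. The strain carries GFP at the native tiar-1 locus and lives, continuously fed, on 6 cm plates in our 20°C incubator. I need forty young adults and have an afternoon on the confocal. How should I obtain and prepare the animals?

Most people would worry about overexpressed GFP fusions clumping, but this one is expressed from its own locus.

I'm more interested in whether I can take animals straight from stock, since living things bring their upbringing into an experiment. Predatory bugs recently given rich food eat little poor prey, probably because they still have reserves. For worms, the troublesome upbringing is 24°C, which nearly eliminates large core granules while oocytes still respond.

That requires a warm past, however, and mine have spent their lives fed at 20°C, exactly as this assay needs. I'll pick mid-L4s from the ordinary stock, leave them at 20°C for 18–20 hours, heat them on sealed, seeded plates, and image at once beside unheated controls.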